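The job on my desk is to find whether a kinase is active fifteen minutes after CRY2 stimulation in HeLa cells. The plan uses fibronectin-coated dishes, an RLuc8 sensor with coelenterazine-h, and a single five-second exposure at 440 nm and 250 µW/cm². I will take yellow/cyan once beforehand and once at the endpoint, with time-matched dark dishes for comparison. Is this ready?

The stimulus can reach my reporter without going through the kinase. That reminds me of the bacterial iron-starvation gene that rises in pump mutants because a different stress pathway also controls it. My version is that 440 nm light dims RLuc8's cyan emission and raises the ratio, which is why early kinetics call for 100 ms at 490 nm.

That dimming may well happen in these dishes. To mislead me, though, it has to be present during a reading. At this dose in HeLa cells it clears within about two minutes. My baseline precedes it, and my endpoint comes thirteen minutes after recovery. I'll go ahead unchanged.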